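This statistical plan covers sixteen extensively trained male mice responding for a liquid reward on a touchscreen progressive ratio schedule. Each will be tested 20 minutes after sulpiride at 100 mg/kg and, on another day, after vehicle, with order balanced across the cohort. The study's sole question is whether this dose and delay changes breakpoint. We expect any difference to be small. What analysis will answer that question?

Compare each mouse's breakpoint under sulpiride with its own breakpoint under vehicle. Define breakpoint as the last response requirement completed, take the drug minus vehicle difference, and estimate the mean difference with a 95% confidence interval. Fix the smallest difference of interest before the treatment codes are opened.

This regimen can lower chamber activity while breakpoint and latencies show no clear change. That matters when a flat task result is used to call the drug inactive or movement unaffected, and either claim would require separate analysis of beam-break rates. Here the question concerns breakpoint alone. The paired comparison answers it whatever happens to activity, and for whatever reason, so no additional outcome is needed.

If the interval excludes zero, report the direction and size of the change. If it includes zero, state whether it also rules out the smallest difference of interest, and report no detected change in breakpoint at 100 mg/kg and 20 minutes.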